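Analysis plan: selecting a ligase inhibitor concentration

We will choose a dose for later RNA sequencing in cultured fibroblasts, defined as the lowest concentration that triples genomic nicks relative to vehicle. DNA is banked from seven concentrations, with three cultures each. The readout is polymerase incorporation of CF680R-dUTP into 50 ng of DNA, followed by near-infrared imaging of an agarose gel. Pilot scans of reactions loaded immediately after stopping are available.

Dose selection will use only reactions passed through a P30 gel-filtration spin column before electrophoresis. Pilot intensities will count as upper bounds, because the dye stock can contain fluorescent impurities that settle at the genomic position even when free nucleotide is well resolved. A standard curve cannot remove their contribution. If it equaled the true vehicle signal, a real tripling would appear as a doubling, and we would select too high a dose.

Evidence on the amount of impurity is limited, so each dye batch will be tested using no-DNA and no-polymerase reactions at full dye concentration, before and after cleanup. Appreciable signal in cleaned controls will trigger another purification.

DNA will be quantified after the column. Incorporation will equal (sample intensity − no-polymerase intensity) / (in-gel calibration slope × micrograms of band DNA). Blends of treated and vehicle DNA at fixed total mass will verify linearity.

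We will advance the lowest concentration whose mean incorporation reaches three times that of vehicle. Values will remain relative, since one nick can receive several labels.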